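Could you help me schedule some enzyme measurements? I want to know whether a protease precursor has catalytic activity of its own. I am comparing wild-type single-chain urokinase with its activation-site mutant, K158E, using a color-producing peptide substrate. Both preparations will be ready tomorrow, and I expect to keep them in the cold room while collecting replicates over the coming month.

Build your schedule around keeping both proteins inhibited until use. K158E withstands plasmin, yet urokinase apparently still cuts it after position 158, so enzyme formed in the cold room could pass for precursor activity.

1. Put both fresh preparations in phosphate-buffered saline, pH 7.4, with 10 mM benzamidine.
2. Begin every session by removing benzamidine from one aliquot of each by size exclusion.
3. Measure straight away, keeping no leftovers.

The mutant evidence is slim and lasting protection is unverified, so take baseline rates tomorrow and remake any batch that drifts upward beyond error.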